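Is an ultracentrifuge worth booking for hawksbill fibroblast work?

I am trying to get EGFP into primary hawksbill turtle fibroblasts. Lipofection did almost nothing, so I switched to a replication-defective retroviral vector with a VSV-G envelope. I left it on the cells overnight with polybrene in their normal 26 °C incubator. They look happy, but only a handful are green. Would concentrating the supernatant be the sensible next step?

Best answer: Borrow a mammalian cell incubator first. Your fibroblasts grow well at 26 °C, but the vector performs badly there, possibly because its enzymes are adapted to warmer hosts. You can satisfy both by warming the cells only while the vector is on them.

Under BSL-2 conditions, start with six-well cultures about 40% confluent. Mix filtered supernatant half and half with complete medium, add polybrene to 4–8 µg/mL, and use 2 mL per well. Give them 12–20 hours at 37 °C with humidity and 5% CO₂. Then swap in 2 mL of fresh medium and move them home to 26 °C. Look on day three and again between days five and seven.

You might get around a third positive, though the direction of the effect is better supported than its size. For hawksbill cells, check replicate wells at 26, 30 and 37 °C using one batch, dose and duration. Add no-vector wells, with and without polybrene, at each temperature. If the warmest cells recover poorly, cut the time or use 30 °C.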